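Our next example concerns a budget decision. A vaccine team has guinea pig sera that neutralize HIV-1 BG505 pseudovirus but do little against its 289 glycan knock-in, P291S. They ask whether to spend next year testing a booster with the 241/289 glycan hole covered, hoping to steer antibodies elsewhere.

That investment assumes the antibodies target the hole, yet P291S blocks neighboring C3/V4 antibodies too. So first test the 241, 289 and 465 knock-ins separately, alongside C3/V4 mutants, looking for titers below half the parent's. Loss on 241 that spares C3/V4 mutants supports the hole, once footprints exclude fusion-peptide antibodies. Loss at 357–360 or 396 indicates the C3 region. Within that group, needing glycans 339/392 while tolerating 241 favors C3/V4, whereas T465N loss with 241 and 289 tolerated suggests C3/465, though that separation remains unproven. Choose the booster from the whole pattern.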